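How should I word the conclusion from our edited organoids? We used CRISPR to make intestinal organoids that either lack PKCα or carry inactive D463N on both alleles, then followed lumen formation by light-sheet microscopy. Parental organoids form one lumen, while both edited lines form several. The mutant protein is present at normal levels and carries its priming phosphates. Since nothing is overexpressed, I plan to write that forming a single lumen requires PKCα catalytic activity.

**Best answer:** Make a D463H line before you write that. Editing the endogenous locus takes care of dosage, but it cannot ensure that the substitution removes only catalysis. A folded, primed kinase can still lose functions that depend on its conformation, such as holding a partner.

Although asparagine looks like the gentler change, D463N binds ATP over 1,000-fold more weakly than wild type and is regulated differently in cells. D463H is equally inactive, loses about 100-fold in affinity, and tends to mimic or exaggerate wild type.

1. Assemble parental, null, D463N and D463H lines. Avoid relying on an ATP-binding lysine mutant, which may also prime poorly.
2. Titrate ATP and ADP against the purified proteins. For microscale thermophoresis, use 50–100 nM labeled full-length protein, 10 mM MgCl₂ and twofold dilutions from millimolar nucleotide. Without saturation, report a lower bound on Kd. A thermal shift at one concentration will not do, because both mutants are stabilized.
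3. Estimate occupancy as [ATP]/([ATP] + Kd), ignoring ADP competition.
4. Follow dephosphorylation, degradation and partitioning in 1% Triton X-100 after 0, 4 and 24 hours of 500 nM PMA. Give most weight to the allele that tracks the parental protein.
5. Image all the lines together, confirming matched protein levels.

If D463H organoids form a single lumen, catalysis is dispensable in that setting. Look for effects beyond wild type, though, since this gain-of-function allele could bypass a normal requirement. If both mutants fail and one is regulated almost normally, your claim is stronger. Corroborate it by acute inhibition, bearing in mind that ATP-competitive drugs also change conformation.

The cellular evidence for this difference comes largely from overexpression in one glioma line, and reports elsewhere are mixed, so use step 4 to check it in organoids. For now, write that D463N fails to support normal lumens, through either lost catalysis or altered conformation.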